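This method is for ranking fibres by acute lung inflammation in mice about 24 hours after aspiration. The usual readout, granulocytes in bronchoalveolar lavage, can make a fibre look milder than histology does. At 50 μg per mouse, long amosite asbestos causes worse lesions than 14 μm silver nanowires, yet can yield fewer lavage granulocytes. Its count can even fail to separate clearly from vehicle despite extensive interstitial thickening. Total lavage cells, protein and lactate dehydrogenase can miss these lesions too.

Lavage collects only free airspace cells, so it does not register thickening or infiltrates around bronchioles and vessels. Why the order reverses is unsettled. Congested regions may return few cells. Alternatively, the count may be accurate, with asbestos recruiting fewer granulocytes while causing more damage of other kinds. Animal variation or uneven dosing could also contribute.

Include vehicle and a long-fibre control, and report fibre number as well as mass, since this asbestos supplies only about a quarter as many fibres per microgram as the nanowires. For uniform wires, number equals dose mass / (density × π × diameter² × length / 4).

Before trusting a lavage ranking, check it in well-replicated groups by lavaging one lung, recording fluid recovery, and scoring the other blind for lesions. Stain both for neutrophils. If washing leaves a larger share behind with the low-count fibre, that points to undercounting, whereas few neutrophils even in its unwashed lung suggest that granulocyte influx and tissue injury are diverging.

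If the orders differ, first try ranking on both readouts, showing each separately and leaving conflicting pairs unresolved. One way to collect both uses separate, identically dosed animals. Lavage one set three times with 800 μl of ice-cold sterile saline. Instil the unlavaged lungs of the other with 10% formalin, fix for 4 hours, embed in paraffin, and stain 4 μm sections of every lobe with haematoxylin and eosin.

The reversal is known for this amosite and nanowire pairing at equal mass, and should not be assumed of mineral fibres as a class. Across silver nanowires 3 to 14 μm long at similar fibre numbers, lavage and histology agree, and short asbestos at about 11 μg is negative on both. Lavage suffices for ranking such a nanowire series, or wherever your own check shows agreement.

For other materials, doses or times, keep fixed, unlavaged tissue as a cheap precaution, and run the check before committing extra animals routinely. By default, look at the tissue before calling a long fibre mild on a low lavage count.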